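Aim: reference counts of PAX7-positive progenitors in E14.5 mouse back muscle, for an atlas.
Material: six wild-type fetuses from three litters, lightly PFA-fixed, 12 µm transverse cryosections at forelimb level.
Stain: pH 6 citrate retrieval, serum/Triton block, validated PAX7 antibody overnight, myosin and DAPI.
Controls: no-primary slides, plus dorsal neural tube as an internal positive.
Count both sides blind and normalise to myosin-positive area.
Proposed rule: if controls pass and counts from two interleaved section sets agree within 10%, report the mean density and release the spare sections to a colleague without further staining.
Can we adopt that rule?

What gets counted is a DAPI-stained nucleus with PAX7 signal, divided by the myosin-positive area in a 12 µm section. For that to serve as a reference density of muscle progenitors, the signal must be PAX7, the positive cells must be myogenic, and few of them can be missed.

Could the signal be spurious? The antibody is validated, and the no-primary slides would reveal secondary binding or autofluorescent fetal blood cells. Requiring a nuclear signal narrows the possibilities further. PAX7 also marks dorsal neural tube cells, but these are anatomically separate, and within myosin-defined back muscle at E14.5 it is an appropriate progenitor marker.

Could both section sets agree while both undercount? They share a staining method, so agreement alone cannot exclude that. The usual cause would be epitope masking or poor penetration. Here, however, fixation is light, citrate retrieval is already included, and thin permeabilised sections receive antibody overnight. The neural tube confirms that detection worked in the same section under the same treatment. It cannot prove that every faint nucleus is visible, but nothing in this preparation suggests a hidden population that restaining would recover.

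Is the denominator sound? Back muscle expresses abundant myosin by this stage, and a failed stain would be obvious when the area was outlined. Nuclei cut at the section surfaces make the density specific to this thickness, which is ordinary for an atlas value with a stated method.

What about sampling? Blind counts of both sides limit observer and orientation effects, and the interleaved sets test whether the choice of sections matters. Six fetuses from three litters give a reasonable descriptive estimate for one stage and axial level. All are wild type, so there is no treatment or mutation that might suppress the marker while leaving the cells in place.

Further staining would have no specific doubt to resolve. Adopt the rule as written, and when the controls pass and the counts agree within 10%, report the mean density and give your colleague the spare sections.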